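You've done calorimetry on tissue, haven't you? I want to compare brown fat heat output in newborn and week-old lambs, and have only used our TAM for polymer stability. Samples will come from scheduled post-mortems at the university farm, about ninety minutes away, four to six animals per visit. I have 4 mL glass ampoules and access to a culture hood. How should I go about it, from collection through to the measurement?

I haven't done bench work myself, but I'd measure basal and noradrenaline-stimulated heat in small perirenal explants, using the first visit as a pilot for transport and piece size.

Sample the same site promptly after death, and weigh the whole depot. Ask how the lambs are killed, because barbiturates can depress respiration. Transport thin slices in HEPES-buffered DMEM. I'd start at 37 °C, since hours on ice can lower basal heat in mouse brown fat even after rewarming. Lamb fat may differ, so compare warm, cool and room-temperature holding in the pilot. Judge by basal heat per gram, as a strong agonist response can hide a depressed baseline. Keep delays similar between ages, and follow the farm's zoonosis precautions, particularly around pregnancy.

In the hood, cut pieces 1 to 2 mm thick and let them recover from cutting for an hour at 37 °C. Start with 10 to 20 mg in 1 mL of HEPES-buffered DMEM containing 2% fatty-acid-free BSA per sterile ampoule, against a matching medium-only reference. Set the TAM to 37 °C the day before, allow about 45 minutes after loading, and record for one to two hours.

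Run vehicle and fresh 1 to 10 µM noradrenaline in parallel duplicates, dosing just before sealing, and include a blank. If doubling the tissue doesn't double the heat, use less, because oxygen is probably limiting. If tissue travels poorly, respirometry at the farm is the better option.

Treat each lamb as one replicate. Report heat per wet mass and per protein, since lipid content changes with age, and freeze spare tissue for UCP1.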